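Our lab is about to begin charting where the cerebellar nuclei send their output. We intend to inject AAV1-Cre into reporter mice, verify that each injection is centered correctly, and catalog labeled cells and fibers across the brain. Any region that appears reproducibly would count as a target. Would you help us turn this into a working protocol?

Correct placement and reproducibility can both hold while the map is wrong. The parabrachial nucleus wraps around the superior cerebellar peduncle and can become directly infected, adding its targets to yours. Flow along that tract is the inferred route, and the evidence is limited, so check each brain yourselves.

1. Choose GFP-tagged Cre and inject sparingly into the dorsal part of the nucleus. This sacrifices some coverage.
2. Above all, section through the full ipsilateral parabrachial nucleus, including its external lateral portion. With imaging settings fixed, GFP as intense as the injection core suggests infection, whereas faint nuclei like those in ventrolateral thalamus suggest transfer. Survey adjacent cerebellar, vestibular, and cochlear nuclei too.
3. Treat reuniens somata and dense central or basomedial amygdala fibers as warnings.
4. Reject animals with substantial parabrachial infection or pronounced labeling downstream. Record minor infection and compare it with each surprising target.
5. Check your catalog against conventional tracing. Leave parabrachial targets without established cerebellar input unresolved until independently verified, since they may still be real.
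6. Interpret strays cautiously. Cortical or striatal somata may reflect two synaptic crossings, and area postrema labeling may reflect circulating virus.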